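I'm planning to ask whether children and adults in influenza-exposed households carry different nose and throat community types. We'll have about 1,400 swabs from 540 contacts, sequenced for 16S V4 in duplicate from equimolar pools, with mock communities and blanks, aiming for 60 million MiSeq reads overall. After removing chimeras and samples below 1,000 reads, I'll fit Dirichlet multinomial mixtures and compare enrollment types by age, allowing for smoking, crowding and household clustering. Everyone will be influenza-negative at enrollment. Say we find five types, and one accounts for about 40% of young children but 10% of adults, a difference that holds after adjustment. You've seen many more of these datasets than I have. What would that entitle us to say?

My first thought is whether uneven depth could sort swabs into types. But 60 million reads gives roughly 40,000 per swab before filtering, and even 1,000 captures the abundant taxa that define types. The mixture model also allows for each sample's read total, so a few borderline assignments won't produce a 30-point gap. Your blanks cover reagent contamination, and you've accounted for shared households.

You can say that, among influenza-negative household contacts, nose and throat community type is associated with age, with one type about four times as common in young children as in adults, and that the association persists after allowing for smoking and crowding.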